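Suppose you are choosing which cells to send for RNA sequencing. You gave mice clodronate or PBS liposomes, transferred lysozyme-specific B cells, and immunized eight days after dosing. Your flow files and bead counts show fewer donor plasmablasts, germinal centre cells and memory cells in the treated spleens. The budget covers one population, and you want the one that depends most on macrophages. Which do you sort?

You cannot choose from those counts yet. Clodronate can profoundly shrink the entire splenic B cell pool, even after that wait, and drag unaffected subsets down with it. You could spend your budget on cells that were primed normally.

Plot total B cells per spleen as a separate result. If they fell, calculate 100 × donor subset events ÷ total B cell events for each mouse, keeping CD19-low, CD138-positive plasmablasts in the gate. Use host B cells as the denominator if donors are plentiful. Compare the logged values, blocking by experiment.

Sort a population that falls both on this scale and as a share of all donor cells. If none does, these data offer no selective candidate.

The evidence for this correction is thin and laboratories differ, so check unimmunized recipients of both treatments before paying. Matching donor frequencies support it. Matching donor counts despite host loss mean you should keep counts. If neither matches, divide responding counts by each treatment's mean unimmunized donor count.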